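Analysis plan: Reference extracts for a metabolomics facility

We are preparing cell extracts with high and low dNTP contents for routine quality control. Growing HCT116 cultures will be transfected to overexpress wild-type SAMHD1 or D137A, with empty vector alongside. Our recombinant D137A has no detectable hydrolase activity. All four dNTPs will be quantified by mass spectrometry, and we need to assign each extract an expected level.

These pools arise from synthesis, consumption and hydrolysis in living cells, where an overexpressed allosteric mutant can work despite appearing inactive after purification. We will therefore provisionally classify D137A extracts as intermediate. The catalytic mutant D207N, expressed equally, will be added as the undepleted control. For each nucleotide, we will compute R = (vector − mutant) / (vector − wild type) across independent transfections, expecting about zero for D207N and between zero and one for D137A. Evidence is limited and inconsistent across labs, so staff must confirm this order in a pilot batch.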